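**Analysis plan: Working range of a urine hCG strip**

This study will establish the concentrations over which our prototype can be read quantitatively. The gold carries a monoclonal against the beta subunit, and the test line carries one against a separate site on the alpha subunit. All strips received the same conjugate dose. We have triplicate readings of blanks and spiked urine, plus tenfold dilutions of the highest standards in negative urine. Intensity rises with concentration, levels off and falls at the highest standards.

We will treat the decline as a presumptive classical hook, in which excess antigen saturates the antibodies separately and reduces sandwich formation.

Excess detector can also weaken a line when capture and detection antibodies share or overlap an epitope, because the conjugate occupies capture sites during migration. Our antibodies bind separate sites on different subunits, so that mechanism does not apply, and the standard analysis will proceed.

1. We will plot blank-corrected intensity against log concentration, showing all replicates.
2. We will fit a four-parameter logistic curve to the rise and plateau, and restrict the working range to concentrations with acceptable precision and recovery.
3. We will compare the highest standards with their dilutions. A stronger line after dilution will support the hook reading, since the urine matrix is unchanged.
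4. We will report where the decline starts and specify dilution and retesting for samples that may exceed the range.

These limits will apply only to this formulation. Conjugate loading and dose still affect signal, with mixed results between labs, so we will recheck the range after changing either.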